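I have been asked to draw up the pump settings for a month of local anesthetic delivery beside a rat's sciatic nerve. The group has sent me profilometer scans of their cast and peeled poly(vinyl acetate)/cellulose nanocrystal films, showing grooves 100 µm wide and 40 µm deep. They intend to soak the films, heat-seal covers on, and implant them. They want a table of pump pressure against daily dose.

My table depends on the sealed height, and these grooves will probably shrink to 10–20 µm during soaking and bonding. I'll ask for new films, dried and then pressed on their molds at 90 °C for an hour before peeling, which preserves the shape.

That alone won't protect the doses. At 100 µm wide, even a pressed channel can close in the body as its softened roof sticks down. I'll request 50 µm, calculate from bonded cross-sections, and verify delivery over time, since long-term evidence for that width is thin.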